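Can a ruined sample look sound? With a little soap-like additive, a thawed protein solution can give a steady light-scattering trace even though most of the protein has aggregated. The clumps have simply stopped growing, and centrifugation exposes the loss.

Broken Arabidopsis chromosomes can also look intact in the first meiotic division, probably because the pieces remain held to their sister copies. They fall apart in the second division, so early scoring exaggerates repair. Both observations can stay normal after the thing that matters has failed.

**Exercise**

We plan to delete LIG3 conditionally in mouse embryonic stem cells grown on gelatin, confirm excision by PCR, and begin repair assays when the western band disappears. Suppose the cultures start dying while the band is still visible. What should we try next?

**Solution**

The starting signal is an appearance, and appearances can survive a loss of function. Read the band as you would the steady trace or the intact-looking chromosome: we might abandon a line that has a usable window. In chicken DT40 cells, ligation can collapse two to three days after deletion while the band persists. That is unexplained and inconsistent across laboratories, so for mouse cells it is a suspicion to test.

Repeat the induction, scoring apoptosis and plasmid end joining by whole-cell extracts daily. Start with 0.5 to 2 µg of extract and 50 ng of linear plasmid. In DT40 this mainly detects LIG3, even though LIG1 and LIG4 support cellular repair, but confirm that specificity with ligase-deficient mouse extracts. If activity reaches its floor before death increases, run the repair assays in that interval, regardless of the blot.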